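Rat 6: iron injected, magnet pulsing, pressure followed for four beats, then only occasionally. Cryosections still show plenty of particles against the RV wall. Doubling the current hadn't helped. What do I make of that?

My best bet is that the iron is staying put but no longer delivering a useful tap. Four beats suggest the mechanism works, and the sections argue against simple washout, though they can't show whether the particles were moving.

The likeliest reason is that they aren't being released between pulses. They seem to need to loosen and strike the wall again, so a modest holding current or a short gap retains them but can nearly abolish capture. More current just presses them harder. Check that current and field fall to zero, using a small reverse pulse to cancel any core remanence. Collect under steady current, then use square pulses, about 40 ms on and 160 ms fully off at 5 Hz, and accept some washout. If you already do that, suspect iron clumped or lodged among the trabeculae.

Next is adaptation of the tissue. Mechanical pacing can lose capture with repeated stimuli, sooner at faster rates, and recover with rest. Pace only 10 to 20 percent above the intrinsic rate, in short bursts. Also check those four beats, since similar pacing and sinus rates can drift into step and mimic capture. The pulses distort the ECG, so look for pressure upstrokes at a fixed delay from each pulse.

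Third, the force may have been marginal throughout. If the core is saturated or the amplifier is at its voltage limit, doubling the setting adds little. Measure the pulsed field at heart distance at both settings before rat 7. If it barely rises, bring the tip closer instead.

In that animal, correct the waveform first. If capture still fades, rest for a minute under steady collection current so the iron doesn't wash out, then restart the same pulses from zero, watching on echo if you can. Recovery with the iron undisturbed favours adaptation. If that fails, withdraw the magnet briefly and gather the iron at a slightly different spot, topping up if it escapes. Recovery without a top-up suggests packing or poor position.

Have a pacing wire ready, and keep the rat at 37 °C. If electrical capture is poor too, look at oxygenation, anaesthetic depth and pulmonary embolism from the particles. If it remains unclear, an isolated heart will let you test all this without further guesswork in vivo.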